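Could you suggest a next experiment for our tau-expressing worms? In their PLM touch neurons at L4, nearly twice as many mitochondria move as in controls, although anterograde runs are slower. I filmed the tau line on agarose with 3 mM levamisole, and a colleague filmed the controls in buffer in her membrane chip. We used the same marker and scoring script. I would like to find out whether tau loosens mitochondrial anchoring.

First refilm both strains in the chip without drug, at the same stage and pressure. Levamisole alone can produce your pattern, roughly doubling the moving fraction while slowing anterograde runs by about a quarter. A shared script cannot remove that bias.

Also film controls in the chip with 3 mM levamisole. The evidence for this effect is narrow, and that group checks it in your hands. For each worm, calculate movers divided by total mitochondria, and analyze speed separately. Pursue anchoring only if the strains still differ when both are drug-free.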